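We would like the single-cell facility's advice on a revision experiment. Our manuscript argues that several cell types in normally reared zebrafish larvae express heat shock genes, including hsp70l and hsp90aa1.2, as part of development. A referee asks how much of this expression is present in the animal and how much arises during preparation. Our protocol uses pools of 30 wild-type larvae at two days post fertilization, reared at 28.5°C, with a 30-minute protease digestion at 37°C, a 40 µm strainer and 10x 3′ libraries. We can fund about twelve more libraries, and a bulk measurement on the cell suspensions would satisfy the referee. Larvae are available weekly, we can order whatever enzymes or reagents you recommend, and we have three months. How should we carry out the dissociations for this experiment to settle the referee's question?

Your digestion holds larvae reared at 28.5°C at 37°C for half an hour, which is essentially a standard zebrafish heat shock. More libraries made that way cannot answer the referee, and removing a stress signature computationally would remove the very genes you are studying. Restriction to certain cell types is no defence either, since cells differ in how strongly they respond.

The obvious alternative is a cold-active protease. It avoids the heat, but treating it as the true baseline assumes that cold digestion and handling induce nothing. Transcripts present in both preparations could then be called developmental when both had produced them. Cold digestion might also release different cells, so a lost signal could mean a lost population.

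Blocking transcription during your existing digestion should preserve cell recovery, although the inhibitor might penetrate too slowly to stop the earliest induction. Both approaches therefore need a reference that has never been dissociated. Siblings snap frozen straight from 28.5°C provide that for the cost of an RNA extraction. Whole larvae and suspensions differ in composition, so small differences will be ambiguous, but substantial induction should be clear.

I would split each of four independent clutches into four pools of 30. Freeze one intact, digest one as before, digest one at 37°C with actinomycin D, and digest one with Bacillus licheniformis protease at about 6°C with actinomycin D. Add the inhibitor shortly before digestion and keep it in the washes. Measure both genes by RT-qPCR in all sixteen samples, and use your twelve libraries on the suspensions to compare matched cell types. Accept a protected preparation as a baseline only if its bulk levels approach those of the intact larvae.

I am confident this will show whether preparation contributes much of the signal. Because your claim concerns particular cell types, confirm those by in situ hybridization in siblings fixed directly from the rearing dish.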